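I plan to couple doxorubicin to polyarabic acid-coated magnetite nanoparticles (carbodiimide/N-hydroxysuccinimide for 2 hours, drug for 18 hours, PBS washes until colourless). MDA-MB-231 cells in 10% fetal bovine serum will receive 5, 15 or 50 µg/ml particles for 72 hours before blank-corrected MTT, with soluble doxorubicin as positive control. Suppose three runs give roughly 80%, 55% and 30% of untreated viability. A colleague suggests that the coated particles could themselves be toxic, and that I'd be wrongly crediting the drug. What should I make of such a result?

If I imagine having wrongly credited the drug, the blind spot would be the carrier, since neither untreated cells nor soluble doxorubicin tests it. But it would have to remove much of the MTT signal at only 15 to 50 µg/ml. Polysaccharide-coated magnetite is generally well tolerated at those concentrations in serum, and residual coupling reagents should be hydrolysed or washed away. I could believe a modest loss at the top dose, but 70% is unlikely.

Is there enough drug to explain it instead? Assuming a rough loading of 1 to 5% by mass, 50 µg/ml particles carries about 1 to 4 µM doxorubicin. That is ample to inhibit MDA-MB-231 cells over 72 hours, even with partial release.

I also wonder about the washing. Colourless washes don't prove that all the retained drug is covalently attached, because cationic doxorubicin can adsorb to an acidic coating and later escape into the medium. That is quite plausible, but it changes how the drug arrives, and doxorubicin would still be the active agent. Finally, particles retained by cells could add absorbance that a cell-free blank misses, but that would understate the effect.

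I would read the result as dose-dependent activity of doxorubicin-loaded particles, with half-maximal inhibition at roughly 20 µg/ml, most likely caused by the drug. I'd include drug-free particles taken through the same activation and washes to document that, expecting near-normal viability. I wouldn't claim covalent delivery or an advantage over soluble drug without measuring loading and release.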